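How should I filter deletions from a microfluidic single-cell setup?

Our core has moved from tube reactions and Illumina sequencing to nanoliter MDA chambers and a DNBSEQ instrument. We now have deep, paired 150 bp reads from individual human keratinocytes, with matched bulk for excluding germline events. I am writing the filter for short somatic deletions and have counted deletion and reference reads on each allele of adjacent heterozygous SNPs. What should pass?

Best answer: Your platform still produces chimeras, and mismapping or mis-clipping still makes some deletion reads appear intact. A zero-conflict filter can miss around 30% of real deletions. Pass sites with at least two deletion reads, all on one haplotype, and at most one intact-looking read there.

For each cell, fit T(c) = k1 + k2·exp(−k3(c−2)), constrained nonnegative, to candidates with c supporting reads divided by positions with c phaseable reads. Take the smallest cutoff leaving the exponential below 10% of T, summed upward. Your setup may behave differently, so compare germline deletion recovery allowing zero versus one conflict.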